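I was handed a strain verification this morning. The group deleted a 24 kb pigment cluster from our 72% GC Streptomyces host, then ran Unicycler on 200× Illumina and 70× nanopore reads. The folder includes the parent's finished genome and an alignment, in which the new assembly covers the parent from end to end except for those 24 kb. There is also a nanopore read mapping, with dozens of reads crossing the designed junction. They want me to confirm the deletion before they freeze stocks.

I should verify the edit in the usual way and sign it off using the assembly we have.

The combination of Unicycler and 72% GC did make me pause. That assembler lays out a short-read graph first, and sequence that Illumina represents badly can stay missing however many long reads are supplied. At this GC, something like a tenth of a genome can disappear, including whole clusters. For an unfamiliar isolate, I would build a separate nanopore assembly, polish it as needed, and compare the DNA of the two before believing a negative.

But I already know what this genome should contain. The assembly accounts for the entire finished parent apart from the interval we meant to remove, so the assembler has not dropped anything. An assembly gap also could not produce individual molecules carrying our designed junction.

That leaves my normal checklist.

1. I will compare both breakpoints with the construct design, base by base.
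2. I will check that the junction reads extend into unique chromosome beyond both homology arms, so that they cannot have come from the editing plasmid.
3. I will view the raw long reads against the parent and look for coverage inside the cluster. Uniquely mapped reads there could mean that the culture still contains unedited cells.
4. I will search the assembly and reads for leftover vector backbone.
5. If those checks are clean, I will record the deletion as confirmed, citing the assembler, the parent alignment and the junction reads, and release the strain for freezing.

I won't treat this as a verdict on our other isolates. Labs have had mixed results with hybrids, which can be almost complete at 30–68% GC, and evidence above that range is sparse. Each strain needs its own completeness check, and this one's came in the folder.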